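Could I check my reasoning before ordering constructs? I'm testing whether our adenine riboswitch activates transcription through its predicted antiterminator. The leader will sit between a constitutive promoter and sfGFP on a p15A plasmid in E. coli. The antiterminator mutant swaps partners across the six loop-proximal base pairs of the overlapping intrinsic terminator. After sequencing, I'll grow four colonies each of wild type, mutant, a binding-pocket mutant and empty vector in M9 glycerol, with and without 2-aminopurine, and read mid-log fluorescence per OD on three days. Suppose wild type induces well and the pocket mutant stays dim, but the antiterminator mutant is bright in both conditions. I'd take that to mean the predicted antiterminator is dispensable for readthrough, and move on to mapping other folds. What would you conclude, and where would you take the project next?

Fluorescence here reports how much translatable message extends beyond the leader. A cell can be bright because an antiterminator prevents termination, or because the terminator no longer works, and sfGFP cannot distinguish the two.

The swap is meant to preserve terminator pairing while spoiling the competing antiterminator. If that succeeded and the antiterminator were essential, the mutant would be dim in both conditions. If the antiterminator were dispensable and the terminator intact, the mutant should still be dim without ligand and induce with it. Constant brightness matches neither prediction, because the off state has been lost. Swapping partners preserves complementarity but changes stacking and sequence beside the loop, where the hairpin begins to fold. The hairpin must form during the brief time polymerase spends at the U tract, so slower folding or a new competing pairing could cause readthrough even when predicted stability looks normal. With a defective terminator, the construct would be bright whether or not the wild type needs its antiterminator.

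Other sources of signal are less persuasive. Although 2-aminopurine is fluorescent, it absorbs and emits in the ultraviolet, well away from sfGFP, and the empty vector covers background. General effects on growth or plasmid copy number should also appear in the pocket mutant. That mutant's dimness supports ligand-dependent switching, but it carries the original terminator and cannot vouch for the altered one. An accidentally created promoter is possible, though less likely than impaired termination.

The result would leave the antiterminator's role unresolved, with a substantial risk that the swap has damaged termination. That ambiguity is nearly certain, although its cause is less so. Before mapping other folds, add two things to the order. First, compare the original and swapped terminators, with their U tracts, in the same reporter without the upstream competing sequence. Second, disrupt the antiterminator through bases outside both the terminator and the binding core, where the sequence allows, expecting lost induction if the model is right.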